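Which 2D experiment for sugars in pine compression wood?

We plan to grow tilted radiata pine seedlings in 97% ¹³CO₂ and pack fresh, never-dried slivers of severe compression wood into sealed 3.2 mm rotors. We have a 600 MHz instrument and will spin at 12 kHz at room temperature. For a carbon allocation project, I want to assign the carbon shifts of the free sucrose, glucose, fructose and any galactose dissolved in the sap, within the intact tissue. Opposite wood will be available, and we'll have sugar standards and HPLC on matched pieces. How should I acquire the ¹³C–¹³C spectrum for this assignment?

Start with how your targets move. Sugars dissolved in sap tumble fast enough to average away dipolar couplings, so cross-polarisation with DARR would mainly show cell wall. You need transfer through bonds, and at 97% labelling nearly every carbon has a labelled neighbour. INEPT would select mobile material nicely, but it does not directly excite the unprotonated C2 of fructose or sucrose, among your most useful signals. That favours direct carbon excitation.

The harder question is whether mobile means dissolved in this tissue. Cellulose and lignin should be strongly attenuated by short recycling and echoes under weak decoupling. Severe compression wood, however, is rich in β-1,4-galactan, whose hydrated chains may be mobile enough to survive those filters and give sharp, strong signals. Several of its carbons overlap the free sugars, and its C1 near 105 ppm lies close to sucrose's fructosyl C2. You risk assigning wall galactan as sap galactose. Opposite wood could reinforce that mistake because it contains much less galactan, while HPLC cannot tell you which cross-peak is which.

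Connectivity can separate them. Galactan links that glycosidic C1 to a spin system with C4 near 78 ppm, whereas free galactose has reducing anomers near 93 and 97 ppm and C4 near 70. Sucrose's fructosyl C2 has a partner near 62 ppm, which galactan C1 lacks. A double-quantum spectrum lets you follow these bonds without a diagonal obscuring close shifts.

I would acquire a directly excited, refocused J-INADEQUATE at your 12 kHz, with a recycle delay of about two seconds, rotor-synchronised half-echo delays near 3 ms, and low-power proton decoupling that permits a long acquisition. As the one precaution, accept a free sugar assignment only when you can trace it from its own anomeric carbon in agreement with your standard, tracing galactan alongside it. I am fairly confident this will resolve sucrose, glucose and fructose, but free galactose may be too scarce to assign beside glucose and the polymer.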